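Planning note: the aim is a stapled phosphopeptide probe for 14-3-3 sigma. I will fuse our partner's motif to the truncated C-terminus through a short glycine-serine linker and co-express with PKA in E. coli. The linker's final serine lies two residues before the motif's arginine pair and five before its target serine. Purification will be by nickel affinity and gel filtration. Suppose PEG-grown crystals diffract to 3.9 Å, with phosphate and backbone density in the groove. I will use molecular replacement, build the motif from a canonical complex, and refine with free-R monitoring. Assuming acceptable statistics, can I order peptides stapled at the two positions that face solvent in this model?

Choosing staple positions requires knowing which residues occupy the groove and how the free peptide would present them.

The linker introduces an extra serine, and co-expressed PKA could in principle phosphorylate it, placing the wrong segment in the groove and shifting the register by five residues. However, PKA prefers arginines two and three residues before its target. The motif's serine has that arrangement, whereas the linker's serine has the arginines after it. The intended site is thus much more likely, although prolonged co-expression can modify weaker sites, and neither nickel affinity nor gel filtration establishes which was modified. PEG can occupy protein grooves, but it would not readily explain connected backbone density with a phosphate in the conserved pocket.

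The linker also holds the motif at high local concentration and restricts its path. A weakly binding segment can therefore fill the groove, and residues near the junction may adopt positions that the free peptide would not. At 3.9 Å, side-chain density will scarcely test this. Building from a canonical complex supplies the very orientations being sought, and free R is too insensitive to a few peptide residues to validate them. The conserved geometry is a good guide immediately around the phosphoserine, but much less so further out, where partners diverge.

Finally, a staple constrains the backbone as well as occupying space. Conventional i,i+4 and i,i+7 staples favour a helix, whereas canonical phosphopeptides bind 14-3-3 in an extended conformation. Even two correctly identified solvent-facing positions could give a staple that prevents binding. A bridge suited to the extended pose needs distances and side-chain directions that this map would not reliably provide.

Ordering on this model alone therefore carries a high risk of producing inactive probes. First obtain a higher-resolution structure with the untethered synthetic phosphopeptide, which also fixes the phosphorylation site, and then choose the positions and bridge chemistry to fit that conformation.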